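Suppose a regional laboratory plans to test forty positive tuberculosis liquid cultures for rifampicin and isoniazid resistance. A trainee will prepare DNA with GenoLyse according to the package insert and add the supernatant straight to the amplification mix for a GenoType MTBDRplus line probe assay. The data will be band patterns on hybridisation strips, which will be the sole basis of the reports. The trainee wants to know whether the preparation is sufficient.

Question 1. When does this lysate need further processing?

It needs more work when it is destined for Illumina DNA Prep. For uncontaminated, DNase-treated cultures, the working route extends the heating and adds ethanol precipitation and bead clean-up. Mapping is then similar to CTAB, on limited evidence. A laboratory adopting that route should compare mapping and depth with its existing method, because successful PCR doesn't guarantee successful sequencing.

Question 2. Which fact decides the present case?

The reports rest entirely on hybridisation strips. The lysate only has to serve as a PCR template, which is the job the kit was designed for. No library is made and no reads are mapped, so the extra purification and the sequencing comparison would answer a question that this laboratory isn't asking.

Question 3. What should the trainee do?

The trainee should follow the insert, include the usual negative control, and confirm each strip's control bands before interpreting its resistance pattern. The preparation is sufficient, and the supernatant should go directly into the assay as planned.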